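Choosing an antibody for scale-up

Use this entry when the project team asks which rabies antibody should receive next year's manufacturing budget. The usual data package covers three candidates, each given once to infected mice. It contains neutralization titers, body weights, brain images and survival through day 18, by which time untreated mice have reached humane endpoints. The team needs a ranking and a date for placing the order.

1. Schedule the order after months of follow-up, and rank on survival then. One dose may only postpone rabies, even in immunocompetent mice. Virus can rebound two to three weeks after dosing and kill beyond two months, so day 18 could select the wrong candidate.

2. Rank within each dosing time, before and after neural invasion. Earlier usually protects better, although thin evidence suggests exceptions.

3. Measure half-lives and calculate the fraction remaining as 0.5^(days since dosing/half-life). Rebound is possible with half still present.

4. Keep imaging the inoculation site, spine and brain, because a clear brain can coexist with replication elsewhere.

5. Include treated mice lacking adaptive immunity. Similar rebound timing in intact mice suggests that host control failed.

6. Compare equally neutralizing, Fc-disabled versions, because titers alone predict survival poorly.

7. Test survivors by quantitative RT-PCR before claiming cure, since imaging misses low burdens.

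Results vary between laboratories, so confirm the ranking with our own virus and intended dose before committing money.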